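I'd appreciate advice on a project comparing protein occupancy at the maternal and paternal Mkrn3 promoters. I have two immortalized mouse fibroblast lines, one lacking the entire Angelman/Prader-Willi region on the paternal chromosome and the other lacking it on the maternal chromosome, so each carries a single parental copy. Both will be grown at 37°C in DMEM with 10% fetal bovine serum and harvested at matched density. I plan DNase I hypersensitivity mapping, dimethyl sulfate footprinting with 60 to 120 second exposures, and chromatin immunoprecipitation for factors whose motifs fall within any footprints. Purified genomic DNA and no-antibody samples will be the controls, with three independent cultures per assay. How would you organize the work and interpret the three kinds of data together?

The comparison depends on each remaining allele keeping its parental state. Immortalization can shift methylation, but misleading results would require substantial silencing of the paternal promoter or reactivation of the maternal one. Imprints in this region are generally stable in fibroblasts, so wholesale loss is unlikely. Mkrn3 methylation is a secondary mark, however, which makes bisulfite analysis and an RNA measurement sensible initial characterization. Expression should come from the line retaining the paternal copy.

Two separate lines could also differ in factor abundance or nuclease sensitivity. This would have to be a large difference to mimic an open versus closed promoter, and a non-imprinted active promoter assayed in both would reveal it.

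The design is workable, with the maternal-deletion line reporting the paternal allele and the paternal-deletion line reporting the maternal allele. DNase I titrations should come first, to locate accessible regions. Dimethyl sulfate footprinting can then cover both strands of those regions, comparing each line with its own purified DNA treated to a similar extent. Protected or enhanced guanines nominate motifs for immunoprecipitation, which should be quantified against input, no-antibody samples and an unbound region.

The likeliest result is hypersensitivity, footprints and factor enrichment on the paternal promoter, with little of each on the maternal one. Agreement among all three supports paternal-specific occupancy in these fibroblasts. A footprint without enrichment suggests another factor or a poor antibody, while enrichment without a footprint suggests indirect, partial or nearby binding. Showing that a factor drives transcription would require depletion or motif mutation.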